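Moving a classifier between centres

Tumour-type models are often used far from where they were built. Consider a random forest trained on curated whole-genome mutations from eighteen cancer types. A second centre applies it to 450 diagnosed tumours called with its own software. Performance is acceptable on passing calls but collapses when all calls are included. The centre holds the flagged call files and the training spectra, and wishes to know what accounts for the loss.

Search for one dominant artefact before treating the failed calls as diffuse noise. Removing a single context-specific false substitution can close roughly four-fifths of the gap with every other failed call retained. Assuming that each class contributes a little can therefore understate recovery severalfold. The probable reason is that a recurring error pushes all samples in one direction, while scattered errors leave their patterns legible.

Tabulate the 96 trinucleotide classes for failed, passing and training calls within each cancer type. Shortlist those in excess across unrelated cancers, and examine their surroundings, particularly runs of one base such as guanine. Delete each candidate separately, using flags or repeat context to protect real mutations, and rescore with the same forest. The gain over unfiltered accuracy, divided by the whole gap, is that candidate's share. Verify the leader in held-out tumours against deletion of equally many other failed calls.

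The evidence for the size of this effect is limited, and it may not extend to exomes or other platforms, so measure it locally. Routine prediction still requires complete filtering.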